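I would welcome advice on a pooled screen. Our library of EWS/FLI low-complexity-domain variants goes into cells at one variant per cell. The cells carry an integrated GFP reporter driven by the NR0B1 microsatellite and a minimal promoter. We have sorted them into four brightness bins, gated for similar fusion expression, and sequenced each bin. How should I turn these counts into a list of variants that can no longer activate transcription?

Dark cells arise when a variant cannot activate your particular construct. A variant nearly silent on a lone repeat can match wild type at the native promoter and retain partial endogenous activity. Before calling anything inactive, sort the entire library again with GFP driven by about 1.6 kb of native NR0B1 promoter containing the same repeat. Score each screen separately against wild type and an EWS-domain deletion. Label variants passing only one screen context-dependent, and check representatives by knockdown and rescue. Evidence for this discrepancy is narrow, so your screens must establish its frequency.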